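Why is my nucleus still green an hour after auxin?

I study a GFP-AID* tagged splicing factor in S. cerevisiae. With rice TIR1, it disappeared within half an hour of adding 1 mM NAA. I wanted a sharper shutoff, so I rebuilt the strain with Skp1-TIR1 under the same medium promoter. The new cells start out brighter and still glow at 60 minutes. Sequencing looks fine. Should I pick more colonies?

The usual move is to rescreen clones, but that assumes the fusion should be faster. In budding yeast, Skp1 can weaken TIR1-driven degradation, stretching nuclear clearance from tens of minutes to around two hours. Your brighter start fits too, because plain TIR1 can remove roughly a third of the target without auxin.

Evidence is limited, so follow both strains for three hours and compare their starting fluorescence with the tagged, receptor-free parent. Return to plain TIR1 for speed. Keep the fusion if normal starting abundance matters more.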